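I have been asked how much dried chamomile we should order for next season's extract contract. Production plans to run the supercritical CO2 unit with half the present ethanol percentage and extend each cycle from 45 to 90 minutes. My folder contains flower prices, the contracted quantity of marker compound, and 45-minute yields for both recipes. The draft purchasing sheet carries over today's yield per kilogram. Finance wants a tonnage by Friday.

First I need timed fractions from the leaner recipe through 90 minutes, alongside the current one, so I can fit each its own plateau. Carrying over today's yield could leave us badly short, because a weaker fluid may level off lower. It may instead keep climbing and nearly catch up. Published experience goes both ways, so our flowers must decide. I will multiply the lean recipe's 45-minute yield by its own gain from doubling, only about 1.1 if it has already flattened. The contracted quantity divided by that yield gives the order.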